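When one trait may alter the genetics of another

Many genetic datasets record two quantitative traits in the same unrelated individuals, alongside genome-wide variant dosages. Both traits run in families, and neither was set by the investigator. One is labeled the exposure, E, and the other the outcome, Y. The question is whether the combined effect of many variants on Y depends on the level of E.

Those labels do not fix the biological direction. Should E contain a genetic value g multiplied by Y, an interaction scan will recover g's variants. The familiar product of interaction score and measured E then includes approximately g²Y. Its association with Y is built in, and it survives both fresh samples and robust standard errors.

The remedy is to replace E, within the product alone, by its additive polygenic score, which carries no g×Y:

Y = β₀ + β₁S_add + β₂E + β₃S_int + β₄(S_int×S_E) + covariates + ε.

Weights for S_add and S_int are the variant and variant-by-E coefficients from a discovery scan of Y that also includes E. Weights for S_E come from an additive discovery scan of E. Standardize traits and scores, and test β₄ = 0 in separate individuals. Then interchange the traits, repeat both scans and the test, and adjust for multiple testing.

Significance one way indicates asymmetry, provided the opposite test had reasonable power, but does not establish cause. The substitution requires S_E to predict E and costs power, especially for uncommon binary outcomes. Its support is largely simulated, so verify calibration by simulating on the available genotypes.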